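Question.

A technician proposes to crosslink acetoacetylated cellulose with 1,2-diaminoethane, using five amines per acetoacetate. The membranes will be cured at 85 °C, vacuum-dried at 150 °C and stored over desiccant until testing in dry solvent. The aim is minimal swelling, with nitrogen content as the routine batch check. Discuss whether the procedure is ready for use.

Model answer. Moisture uptake is the obvious concern with cellulose, but dry storage and testing cover it.

More troubling is a large excess adopted without any intermediate trial. Processes driven that hard can give less product, because unproductive states gain ground. Berberine, for example, clusters silver particles that amplify its Raman signal, but an overdose weakens the signal, possibly by separating them. The diamine is the gathering agent here, so the membranes may swell more than necessary.

In polyglycerol, singly bound 1,3-diaminopropane probably forms a cyclic aminal with its own enamine, which survives stripping and wastes a crosslinking site. Diaminoethane could form the five-membered equivalent, although this is only an analogy. First compare ratios of 1.0, 1.2, 1.5, 2.5 and 5, alongside a long diamine. Adopt the formulation that swells least, and do not accept stoichiometric nitrogen as proof of crosslinking.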